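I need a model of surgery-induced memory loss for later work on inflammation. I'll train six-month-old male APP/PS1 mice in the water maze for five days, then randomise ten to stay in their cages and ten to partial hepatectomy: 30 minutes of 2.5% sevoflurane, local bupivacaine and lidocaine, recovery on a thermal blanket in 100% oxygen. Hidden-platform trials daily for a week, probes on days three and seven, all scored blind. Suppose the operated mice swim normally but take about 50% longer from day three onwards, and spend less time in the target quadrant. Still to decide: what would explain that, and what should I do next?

Let's start with what the water maze relies on. It was developed in healthy rats and assumes that animals can see, swim and learn the location. Our mice swim normally, and reduced target-quadrant time points to poorer spatial memory. Six-month-old APP/PS1 mice may already be mildly impaired, but randomising after training balances that, and the group difference shows there was room to worsen.

Using cage controls also assumes that the anaesthetic leaves no lasting effect. That is reasonable for healthy adults, but could an amyloid-bearing brain be more sensitive? It could, although lasting deficits are mainly associated with hours of sevoflurane or repeated exposures. We are giving roughly one minimum alveolar concentration for half an hour, with warmed recovery, and the drug clears long before day three. It would need an unusually large effect to explain a deficit lasting a week. Pure oxygen could similarly add oxidative stress, but a brief recovery exposure is small beside laparotomy and liver resection, which provoke days of inflammatory signalling.

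Our likeliest explanation is therefore a real postoperative memory deficit driven mainly by surgery, and we can take the model forward. Next we should measure plasma and hippocampal IL-1β, IL-6 and TNF, with microglial activation, at about days one, three and seven. In that experiment we can standardise oxygen time and include a group given identical sevoflurane, local anaesthetics and oxygen without surgery, expecting it to resemble the cage controls. Showing that inflammation causes the deficit will then require blocking it and rescuing memory.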